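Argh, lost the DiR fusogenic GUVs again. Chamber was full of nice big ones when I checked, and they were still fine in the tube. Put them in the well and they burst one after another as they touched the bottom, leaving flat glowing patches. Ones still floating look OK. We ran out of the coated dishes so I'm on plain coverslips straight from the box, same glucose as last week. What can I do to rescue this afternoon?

It's the bare glass. It is negatively charged, so your cationic GUVs stick, spread and burst into those patches. The ones in the tube should be fine, so keep them dark while you coat a fresh well.

1. If you have PLL-g-PEG, use 0.1 to 0.5 mg/mL for 20 to 30 minutes, ideally on plasma-cleaned glass. It's the best choice for keeping them from sticking.
2. Otherwise, try 0.01% poly-L-lysine for 15 minutes. It makes the glass positive and should repel your vesicles, though it will grab negatively charged fusion targets.
3. BSA or beta-casein at 1 to 2 mg/mL for 20 to 30 minutes is the easiest to borrow. Both are negatively charged, so some sticking may remain.

Rinse well with water and then your glucose, because leftover coating solution can damage or clump the vesicles. Keep the surface wet, add a few microliters with a cut tip and watch the first ones land. If they stay round for five minutes, load the rest.

If they still burst, cover the glass with a very thin layer of 1% agarose made in your glucose and use a longer working distance objective. For quick pictures, you can also dilute into the growth sucrose so they stay suspended.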